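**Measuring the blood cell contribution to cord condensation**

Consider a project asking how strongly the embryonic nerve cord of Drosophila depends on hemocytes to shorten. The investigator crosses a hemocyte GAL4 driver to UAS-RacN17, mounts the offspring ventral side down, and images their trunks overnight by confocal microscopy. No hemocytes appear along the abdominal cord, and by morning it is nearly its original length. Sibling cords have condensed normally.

The head lies outside these images, and that is where the missing hemocytes are. Unable to migrate, they continue laying down collagen IV locally. The gut can herniate, the cord deforms, and shortening suffers more than it does when hemocytes are absent. This cross therefore exaggerates the requirement.

Measure dependence by removing the cells, with a serpent allele that abolishes their formation or with early hemocyte expression of hid, once killing has been validated. Count survivors across the entire embryo at stages 13–14 and afterward, since incomplete removal probably gives too low an answer.

Follow a GAL4-independent cord marker every few minutes from stage 15, comparing the rapid and slow phases with age-matched siblings. Report herniation, kinking and severing, and treat affected specimens separately. With S defined as length lost divided by initial length, dependence equals 1 − S(depleted)/S(control).

Expect shortening to be reduced but still present. The size of the exaggeration is poorly established, so image the RacN17 cross alongside to judge it.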